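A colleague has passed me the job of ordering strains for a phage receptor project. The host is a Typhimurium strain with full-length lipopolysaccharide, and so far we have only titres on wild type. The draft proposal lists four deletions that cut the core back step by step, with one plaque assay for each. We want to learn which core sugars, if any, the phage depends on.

I should add ΔwaaB to the order and budget for adsorption assays on every strain, including any that plaque. Deleting waaB takes a side-branch galactose off the core while leaving O-antigen attached. The proposed deletions all remove O-antigen, potentially giving the phage access to a protein it normally cannot use. I could get four sensitive mutants and overlook an absolute sugar requirement.

One truncation, ΔwaaG, will do to begin with. The savings can pay for complemented ΔwaaB and for ΔwaaL, whose complete but uncapped core makes it the proper plating reference for ΔwaaG. Smooth strains get compared with wild type.

When they arrive, I'll run a silver-stained gel, since a faint ΔwaaB ladder would undermine the design. Then come titres and binding. The fraction bound is 1 − (supernatant titre / cell-free control titre), and my starting conditions are 20 minutes at a multiplicity of 0.01.

I'll call the galactose necessary if deletion stops infection and complementation brings it back. Otherwise, main-chain needs remain unsettled. The bypass may be rare or common, as the evidence is too thin to say.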